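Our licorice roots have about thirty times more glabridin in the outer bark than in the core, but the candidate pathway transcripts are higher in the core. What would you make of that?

My best bet is that the bark is where glabridin is stored, and you haven't yet found where it is made. The compound can build up over years in cork, much of which is dead, while transcripts reflect the day of harvest. A thin living layer beneath the cork could make it all and barely register in bulk RNA, especially if production is seasonal or stress induced.

Next, I'd question the candidates. Early genes such as PAL, CHS and CHI also supply liquiritin and other abundant flavonoids, so high core expression may have little to do with glabridin. Give more weight to the late reductase, prenyltransferase and cyclization steps, and check that your assay distinguishes paralogs.

A measurement bias is also plausible, because phenolic bark gives poor RNA and inhibits reverse transcription. This is the quickest to check, so start by comparing RNA integrity, raw Cq values for two or three reference genes, and an RNA dilution series. If the bark looks worse, re-extract with CTAB and PVP, followed by lithium chloride precipitation.

Finally, the core could make a precursor that moves outward for finishing. That would be interesting, but the mismatch alone is weak evidence for transport.

The most useful next experiment is a finer dissection. Split four or five roots into cork, living outer bark, inner phloem with cambium, and wood. Measure transcripts, glabridin, liquiritin and any accessible intermediates from the same frozen powder. Late transcripts and intermediates peaking beneath the cork would support local synthesis, while candidates that track liquiritin probably serve that branch. If late steps are low everywhere, try another season or younger roots.

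If it remains ambiguous, feed labeled phenylalanine to separate bark and core slices for 24 to 48 hours. Labeled glabridin in isolated bark shows that it can manage without the core. Labeling only in slices with both tissues attached could mean a handover, or just that separation damaged the producing tissue. Check that the isolated slices keep their unlabeled flavonoids, and split the attached ones only at harvest, at several times, to see where label appears first.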